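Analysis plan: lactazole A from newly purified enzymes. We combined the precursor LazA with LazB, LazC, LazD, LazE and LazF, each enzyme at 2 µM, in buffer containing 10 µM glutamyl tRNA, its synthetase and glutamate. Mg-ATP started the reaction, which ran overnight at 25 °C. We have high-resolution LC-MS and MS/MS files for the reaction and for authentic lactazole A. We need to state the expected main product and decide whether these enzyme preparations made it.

The ions in these files arise from a series of mass losses. The enzymes form azoles, dehydrate serines and finally close the macrocycle, releasing water and the leader amide. The product mass therefore records how many dehydrations preceded ring closure.

That number can shift when enzymes are added in stages. Completing dehydration before adding the macrocyclase LazC gives mainly a product 18 Da too light. Installing azoles first and then adding dehydratase and LazC together gives mainly one 18 Da too heavy. Our reaction contained every enzyme from the start, so neither case applies. We expect native lactazole A and will identify it in the ordinary way.

1. We will calculate the modified precursor mass by subtracting 20.026 Da per azole and 18.011 Da for each of the four native dehydrations. This reaction has no separate linear stage to sample.
2. We will subtract the leader amide and another 18.011 Da to obtain the neutral macrocycle mass. Its doubly charged ion falls near m/z 701.20.
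3. We will extract that ion with a window of about 0.1 m/z. As routine, we will also extract one water on either side, at 692.20 and 710.21, where we expect traces at most.
4. We will extract the leader amide as evidence of ring closure. A window of about ±100 m/z around the quadruply charged precursor will reveal any stalled intermediates.
5. We will compare the product's retention time and fragmentation with those of the standard, using the fragments to check the dehydration pattern.

If mass, retention time and fragmentation agree, we will report native lactazole A and accept the enzyme preparations. The reaction protocol needs no change, and this question requires no additional reactions.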